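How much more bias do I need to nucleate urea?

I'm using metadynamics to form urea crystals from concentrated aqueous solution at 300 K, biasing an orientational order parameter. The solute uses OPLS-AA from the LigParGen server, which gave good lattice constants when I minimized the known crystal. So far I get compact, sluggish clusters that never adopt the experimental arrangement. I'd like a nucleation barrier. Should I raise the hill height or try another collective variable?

**Best answer:** Before changing either, find out whether your target crystal survives in your model. The server calculates molecule-specific charges, so you cannot count on the behavior of tabulated OPLS-AA. With its urea parameters, even a perfect crystal should be expected to become a dense amorphous solid within nanoseconds. More bias won't fix that. Your minimization only located a nearby minimum, and a cohesive energy check could be equally falsely reassuring.

Compare your oxygen and hydrogen charges with the tables. Then switch off the bias and simulate the dry experimental crystal with each parameter set. Use around 5 × 5 × 5 periodic cells, 300 K, ambient pressure, independent axis scaling and 10 ns or more. Reject a model whose molecules end up disordered and immobile.

Also run unbiased solutions across your concentration range in the same water model. Excess density with slow diffusion suggests overbinding, which would fit your clusters. Overly strong charges are the leading explanation, though an unproven one. Resume metadynamics once a model passes both checks, trying tabulated OPLS-AA or GAFF-D3 first.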